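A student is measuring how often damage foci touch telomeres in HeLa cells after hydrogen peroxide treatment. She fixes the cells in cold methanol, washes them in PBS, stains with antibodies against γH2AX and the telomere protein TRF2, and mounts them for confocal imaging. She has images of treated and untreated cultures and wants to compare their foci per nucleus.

Visible foci equal the foci present multiplied by the fractions retained and detected. Retention collapses when methanol:acetic acid, used for Cas9-based FISH, extracts histones before staining. In that setting, finishing both antibodies on methanol-fixed cells first preserves counts without crosslinking, although contrast and colocalization may decline. Laboratories differ on this, so anyone using it should check against methanol-only counts.

Here, an antibody marks the telomeres and no acid is applied, so that loss cannot occur. She should count as usual, applying one threshold to both groups and comparing means across independent cultures.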